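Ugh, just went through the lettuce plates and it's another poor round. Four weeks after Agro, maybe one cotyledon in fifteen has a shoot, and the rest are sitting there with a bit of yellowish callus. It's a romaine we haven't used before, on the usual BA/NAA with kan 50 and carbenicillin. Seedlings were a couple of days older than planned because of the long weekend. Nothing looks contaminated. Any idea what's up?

I'd suspect the new romaine first, as lettuce cultivars vary a lot on the same medium. Older seedlings probably made it worse, but wouldn't explain earlier poor rounds. Kan 50 is normal, so poor infection is my next guess.

Next round, cut at three to five days, with your old cultivar alongside. Include uninoculated and inoculated plates without kan. If the uninoculated romaine struggles, try BA at 0.1, 0.25 and 0.5 mg/L with NAA at 0.05 to 0.1, or switch cultivar. If only inoculated explants struggle, lower the OD to about 0.2 and try Timentin. If both regenerate, use fresh Agro with 100 µM acetosyringone.

Move the current explants to fresh plates for another two or three weeks, and root those shoots on kan. One in fifteen may still give you enough lines.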